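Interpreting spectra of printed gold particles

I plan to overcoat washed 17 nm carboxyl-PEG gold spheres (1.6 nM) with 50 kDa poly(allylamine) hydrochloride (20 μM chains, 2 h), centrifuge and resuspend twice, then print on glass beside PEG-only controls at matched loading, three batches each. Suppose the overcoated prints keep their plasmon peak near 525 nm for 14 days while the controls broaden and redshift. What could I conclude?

You could conclude that the poly(allylamine) overcoat keeps the printed particles optically stable for at least 14 days under your storage conditions, preventing the close contact or fusion that occurs with PEG alone.

A peak near 525 nm is characteristic of separate gold spheres of this size. When the cores approach within a few nanometres, their plasmons couple and the band broadens and redshifts. Matched loading and three batches make the coating the reasonable explanation for the difference.

Whether there is enough polymer to cover the particles is settled by the amounts. At 20 μM against 1.6 nM, you supply about 12,500 chains per particle, each carrying roughly 500 amines. A particle has roughly 900 nm² of gold surface and at most a few thousand carboxyl groups, so amines are in excess by roughly a thousandfold or more. Two hours is ample for adsorption, and the multiply bound chains will survive washing. The overcoat most likely acts as a bound spacer that holds the gold cores apart in the dried film.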